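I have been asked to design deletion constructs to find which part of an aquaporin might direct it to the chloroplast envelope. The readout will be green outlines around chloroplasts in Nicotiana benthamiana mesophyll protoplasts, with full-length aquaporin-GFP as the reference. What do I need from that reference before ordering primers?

A rushed call could send me hunting for a targeting signal that does not exist. These chloroplasts can fluoresce as a green ring on their own, despite chlorophyll's red peak, so every deletion might appear to retain targeting.

I will first examine the full-length fusion by lifetime imaging, comparing the ring with GFP at the plasma membrane. I need a matching lifetime component, or brightness well above identically treated GFP-free cells, together with markers placing the signal on the envelope. I will order primers only once I have that evidence.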